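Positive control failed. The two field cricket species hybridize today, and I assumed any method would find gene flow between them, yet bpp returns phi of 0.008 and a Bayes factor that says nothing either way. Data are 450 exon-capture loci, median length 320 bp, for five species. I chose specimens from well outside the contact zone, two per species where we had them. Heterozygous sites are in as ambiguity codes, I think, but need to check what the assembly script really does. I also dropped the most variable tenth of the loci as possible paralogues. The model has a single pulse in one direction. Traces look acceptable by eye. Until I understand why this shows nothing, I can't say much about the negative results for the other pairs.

My best bet is that this isn't a true positive control. Hybridization in the contact zone need not leave much ancestry in distant populations, so a small phi could be right. An inconclusive Bayes factor also leaves gene flow open, so I need to see whether the interval for phi is tight or reaches something like 0.1.

Three other things could be hiding a signal, likeliest first:

- The data may be too weak. Short exons carry few informative sites, and dropping the most variable tenth removed the best loci and trimmed the deep coalescences, biasing the estimates. I'll restore them, excluding only those with excess depth or heterozygosity in nearly everyone, and add flanking sequence where possible.
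- The model may be wrong. A pulse in the wrong direction, or one standing in for prolonged exchange, can understate gene flow. I'll fit the reverse direction, both directions and continuous migration (MSC-M). If any species is down to one consensus sequence, support for a phi of a few percent may also depend on which species and other events are included. In that case I'll compare trios with all five species, with and without any major gene flow elsewhere, and treat conflicting verdicts as unresolved.
- Heterozygotes may be mishandled. Counting R, Y, S, W, K and M in the alignments takes a minute, so I'll do that first. If they're present, phase should be 1 for each species. If they're absent, I need to recall diploid genotypes, because a consensus creates artificial haplotypes.

The quickest way to separate little gene flow from little power is bpp --simulate, using my fitted thetas and taus, actual sampling and locus lengths. I'll try phi of 0, 0.02, 0.05 and 0.1, starting with ten replicates each and applying my own filter. If 0.05 is reliably recovered, a pulse that large is unlikely in these populations, provided the model is adequate, since simulating under it can't expose what it omits. If 0.1 is missed, my negatives say very little.

For the real reruns, I want two independent chains that agree, effective sample sizes above 200, and a second prior on phi, since Bayes factors are sensitive to it.

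If power is poor, I'll need more or longer loci, ideally with specimens from near the contact zone as a better control. For the other pairs, I'll report upper credible limits alongside their own simulated detection thresholds.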